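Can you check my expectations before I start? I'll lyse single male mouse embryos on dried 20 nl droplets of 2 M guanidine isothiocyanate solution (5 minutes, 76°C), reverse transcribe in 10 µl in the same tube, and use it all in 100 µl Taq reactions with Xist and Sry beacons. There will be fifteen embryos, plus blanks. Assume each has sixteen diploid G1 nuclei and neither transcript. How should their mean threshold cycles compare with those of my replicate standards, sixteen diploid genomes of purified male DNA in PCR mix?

A male G1 nucleus carries one Xist gene on the X and one Sry gene on the Y. With no transcripts and no DNase step, each embryo supplies sixteen copies of each target, just as each standard does on average, provided both amplicons can be made from genomic DNA.

If the comparison went wrong despite clean blanks and good standards, I'd look at what only the embryo tubes go through. Guanidine is the first suspect because it is never removed. However, 20 nl at 2 M is only 40 nmol, giving 4 mM during reverse transcription and 0.4 mM in the PCR. Appreciable inhibition generally takes roughly tens of millimolar, so you have a wide margin.

Next is incomplete release of DNA from chromatin, which purified standards cannot reveal. You would have to lose half the templates to be one cycle late. That seems unlikely for so few cells heated in concentrated denaturant, with further denaturation during PCR and no transfer losses, as long as the embryo is delivered in a tiny volume that keeps the lysis solution concentrated.

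Finally, your standards skip reverse transcription. Carried-over enzyme and buffer can affect Taq, and reverse transcriptase can copy some denatured DNA. The tenfold dilution and heat inactivation should keep inhibition small, while gaining a full cycle would require essentially every target strand to be copied. I'd expect a fraction of a cycle at most.

You should therefore see about the same mean threshold cycle for embryos and standards, comparing Xist with Xist and Sry with Sry, and no signal in the blanks. The two beacons need not match each other. Individual standards will scatter by roughly 0.4 cycle from sampling alone, since a nominal sixteen copies varies by about four, but that will barely shift their mean.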